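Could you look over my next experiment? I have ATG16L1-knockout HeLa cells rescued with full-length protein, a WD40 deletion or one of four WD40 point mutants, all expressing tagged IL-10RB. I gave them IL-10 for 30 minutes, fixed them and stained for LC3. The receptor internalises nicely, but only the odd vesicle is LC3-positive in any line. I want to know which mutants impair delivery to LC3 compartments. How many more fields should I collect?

Before collecting more fields, repeat the experiment with bafilomycin A1 given ahead of the IL-10. The receptor probably meets LC3 so briefly that a fixed image misses most encounters, which leaves even your full-length line near background. Bafilomycin reveals the overlap and its WD40 dependence, most likely by slowing trafficking and degradation.

You may hear that this drug blocks WD40-dependent LC3 lipidation. That is true of V-ATPase-driven processes, but needing the same domain does not give IL-10RB overlap the same drug sensitivity.

1. Begin with your full-length and deletion lines. Consider adding stable LC3B at matched levels, because endogenous staining is less well established for this assay.
2. Pretreat with 75–100 nM bafilomycin in complete medium for one to two hours.
3. If you label surface receptor, do it next, on ice, with the drug present.
4. Add warm medium containing bafilomycin and about 50 ng/ml IL-10, and incubate for 30 minutes. Leave IL-10 out of one well to see what the drug does alone.
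5. Fix in 100% methanol at −20°C for five minutes, then stain.
6. In each cell, divide LC3-positive receptor vesicles by all receptor vesicles. Report the total too, since WD40 loss lowers it even under the drug.
7. Shift the LC3 channel and rescore to estimate chance overlap, because ordinary autophagosomes will also have accumulated.

These timings are starting suggestions based on limited evidence. Adjust them to the shortest exposure that clearly separates your two controls, extending pretreatment towards six hours at 75 nM if necessary. Then run all six lines together and score each mutant as (mutant − deletion)/(full-length − deletion).

Do not rank the mutants if the controls stay together. Even with good separation, subtle defects may escape you, and overlap will not prove that LC3 is lipidated on the receptor's own membrane.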